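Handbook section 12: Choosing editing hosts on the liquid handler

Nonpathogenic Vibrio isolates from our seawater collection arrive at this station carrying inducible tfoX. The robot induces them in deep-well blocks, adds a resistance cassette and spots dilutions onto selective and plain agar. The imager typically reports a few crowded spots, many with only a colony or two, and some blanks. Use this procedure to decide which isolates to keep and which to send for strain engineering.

1. Before discarding or engineering a weak isolate, rerun it with qstR placed behind tfoX in the same inducible operon. DNA uptake requires both regulators, so tfoX alone can understate a host's capacity a hundredfold or more. Removing the nuclease Dns would not supply a missing regulator.

2. Give every isolate empty-vector, tfoX and tfoX-qstR wells, with a proven host in each block to expose failed runs. Skip qstR alone, which yields very little.

3. Dispense 300 ng of donor with strain-matched 3 kb arms, so that donor differences do not distort the ranking.

4. Compute resistant colonies per viable cell and compare replicate logarithms, because frequencies span orders of magnitude. Enter blanks as less than one divided by the viable cells screened. Small spots easily miss rare events.

5. Rank isolates by their better construct. Those with sparse, verified colonies are likeliest to improve. Strong ones should change little, and blanks may stay blank.

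6. Confirm gains on full plates, since evidence for this rescue is narrow. Investigate quorum sensing and competence transcripts in nonresponders before requesting dns knockouts.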